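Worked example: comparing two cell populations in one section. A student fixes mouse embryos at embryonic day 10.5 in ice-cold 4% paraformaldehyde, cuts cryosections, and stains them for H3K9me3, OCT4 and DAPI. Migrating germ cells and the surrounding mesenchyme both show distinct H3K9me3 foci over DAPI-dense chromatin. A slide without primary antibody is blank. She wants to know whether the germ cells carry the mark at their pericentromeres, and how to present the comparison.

Immunofluorescence reports only the antigen that remains detectable after preparation, and this can differ between neighbouring cell types. In mouse germ cells at day 11.5, routine fixation can make H3K9me3 seem almost absent while somatic cells stain normally. That situation calls for post-fixing sections for 30 minutes at 37 °C and confirming differences in nuclear spreads.

These embryos, however, are at day 10.5, when H3K9me3 is detectable in germ cells without post-fixation. The visible foci agree with this, and there is no negative result to explain. The student should keep her ordinary protocol and her existing slides.

She should identify germ cells by OCT4 and image both populations with identical, unsaturated settings. She then measures mean H3K9me3 intensity across each nucleus and within above-background regions that coincide with dense DAPI staining. Values are summarised by embryo and shown beside representative images and the blank control. Focus size alone is a poor measure, because germ cell pericentromeres can be less clustered. She can report directly that the germ cells carry pericentric H3K9me3 at this stage.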